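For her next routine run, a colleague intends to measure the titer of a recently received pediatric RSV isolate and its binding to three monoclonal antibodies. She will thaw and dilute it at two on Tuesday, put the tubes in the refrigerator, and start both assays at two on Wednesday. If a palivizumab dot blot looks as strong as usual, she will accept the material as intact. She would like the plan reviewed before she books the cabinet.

The refrigerated day is the weak step, and her check cannot detect the damage it risks. Many clinical RSV isolates lose infectivity in the cold, although some are stable. In a cold-sensitive subgroup B isolate in suspension, a day at 4 °C removes essentially all infectivity and over half of the prefusion F signal. Total F stays unchanged, so palivizumab, which binds both conformations, gives a normal spot. Holding that virus at 20 °C largely preserves infectivity and partly preserves prefusion signal.

Her simplest course is to thaw on Wednesday. If the wait is unavoidable, she needs to find out how her own isolate behaves, since prefusion loss in other isolates is unsettled.

1. Hold aliquots in her assay buffer for 24 hours at 4 °C and at 20 °C. Use a freshly thawed, equally diluted aliquot as the untreated reference.
2. Spot 2 µL of each in triplicate onto two nitrocellulose membranes, and let them dry.
3. Block in 4% skim milk for 1 hour at room temperature, then rinse in 1% milk.
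4. Probe one membrane with the prefusion-specific antibody AM22 at 1:500 and the other with palivizumab at 1:1000.
5. Follow with HRP anti-human IgG at 1:5000, and develop by chemiluminescence.
6. Calculate AM22/(AM22 + palivizumab), and divide by the value for untreated virus.
7. Run all three samples in her binding assay and titrate them too, because noninfectious virus can retain substantial prefusion signal.

Refrigeration is acceptable when its readings stay near baseline, whereas a decline at both temperatures calls for a shorter hold. From a sensitive isolate, she should expect a lower titer in the refrigerated tube despite an ordinary palivizumab spot. On seeing that with a better result at 20 °C, she should prepare the tubes as late as possible on Tuesday and keep them at 20 °C.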